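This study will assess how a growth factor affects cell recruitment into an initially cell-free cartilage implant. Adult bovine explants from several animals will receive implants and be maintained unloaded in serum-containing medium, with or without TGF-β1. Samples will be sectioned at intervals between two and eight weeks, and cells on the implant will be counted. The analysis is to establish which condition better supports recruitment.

The conventional analysis ranks conditions by implant cell number, which can reward the cartilage that is deteriorating most. Untreated controls are expected to exceed TGF-β1-treated explants in both surface erosion and implant cells. As laboratories do not all obtain this result, we will test for it in our own tissue.

**Measurements.** Every central section will receive separate, blinded readings for implant cells and articular erosion. Erosion will run from 0 for a smooth surface to 3 for complete surface loss, with fresh explants as the reference.

**Relationship between readings.** We will compare them across animals within each condition and time point. Counts that rise with erosion, together with cells trailing from the surface, will mark erosion as a likely confound. Unrelated readings, or colonization beside intact surfaces, will prompt examination of cut-edge outgrowth and direct treatment effects.

**Reporting.** Counts will not be adjusted for erosion, as adjustment could mask true inhibition. Both outcomes will appear by condition and time, and counts alone will be used for comparison only where surfaces are equally intact.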